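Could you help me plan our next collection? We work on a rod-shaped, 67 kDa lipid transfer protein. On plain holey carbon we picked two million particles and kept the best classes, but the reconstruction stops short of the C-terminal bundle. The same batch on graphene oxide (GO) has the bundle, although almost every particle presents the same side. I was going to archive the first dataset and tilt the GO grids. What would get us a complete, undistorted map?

A truncated reconstruction describes most of the particles, and their crisp classes can hide a minority that is whole. That minority may supply the directions GO lacks without the signal loss of tilting, so search your first dataset before archiving it.

1. Process the GO particles alone. Compare similar views across preparations until you can recognize the bundle in a class average.
2. Go back to all two million picks, including everything you rejected. Take out the heavily populated classes that lack the bundle, however good they look.
3. Classify the remainder in 2D with more classes. Vary the number and repeat until complete views stop appearing. Steps 2 and 3 matter most, because they let rare views form their own averages.
4. Retain every class with both secondary structure and the bundle, even sparse ones. Trust this selection over 3D classification, which can separate whole and partial molecules less cleanly.
5. Compare the orientation distributions. If they are complementary, combine the intact particles from both preparations, remove duplicates and refine together.
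6. If the useful views are scarce, record more untilted, unsupported data. Micrographs required equal particles needed divided by intact particles per micrograph. Aim for the thinnest ice that still holds protein. Holey gold offers more consistent quality and usable area, but don't expect a higher intact fraction.
7. Inspect angular coverage and directional resolution, and count helices against the secondary-structure prediction. Select more strictly if the bundle weakens after merging.

This approach rests on experience with one protein, so measure your own yield. Air–water interface damage is the likely cause, although GO could be stabilizing a naturally disordered bundle.

If intact classes are absent or only repeat the GO views, test a 30–35° tilt. Results are mixed, but it can help at this size. Require sharp new views and a better map before collecting more.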